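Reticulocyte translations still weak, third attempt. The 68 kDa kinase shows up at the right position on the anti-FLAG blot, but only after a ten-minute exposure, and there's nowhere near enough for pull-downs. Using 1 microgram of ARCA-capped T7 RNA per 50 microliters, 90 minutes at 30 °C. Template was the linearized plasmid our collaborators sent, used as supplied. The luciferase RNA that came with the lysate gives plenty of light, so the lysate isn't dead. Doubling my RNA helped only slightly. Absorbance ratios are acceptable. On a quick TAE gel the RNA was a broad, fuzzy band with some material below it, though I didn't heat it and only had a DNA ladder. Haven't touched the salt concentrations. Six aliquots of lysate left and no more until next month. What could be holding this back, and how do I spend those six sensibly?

My first suspect is degraded or truncated RNA, although an unheated gel can't establish that. Before spending lysate:

- Heat the RNA in formamide and run a denaturing gel with an RNA ladder. If smeared, phenol-extract the template and transcribe again.
- Check the map and cut site. A poor Kozak context, upstream AUGs or a long vector tail could limit yield. A PCR template can fix these and add poly(A).

Then split the aliquots into 12.5 µL reactions. Use one to compare old and new RNA, preheated at 65 °C for three minutes, plus luciferase with and without your RNA. If yours suppresses luciferase, LiCl-precipitate it to remove inhibitors such as free ARCA. Use the second to titrate potassium and magnesium, and save four for pull-downs. If yield stays low, express the kinase in HEK293T cells.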